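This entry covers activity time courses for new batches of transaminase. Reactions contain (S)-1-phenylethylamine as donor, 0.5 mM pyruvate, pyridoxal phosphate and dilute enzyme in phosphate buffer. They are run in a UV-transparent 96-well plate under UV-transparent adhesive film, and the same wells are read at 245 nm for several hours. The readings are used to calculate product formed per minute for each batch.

The donor here yields acetophenone, which stays dissolved at these concentrations. Inverted shaking is needed with 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate must be collected on the film to be quantified. This reaction has no solid to collect.

1. Incubate and read the plate upright as usual, because a clear solution gives a valid absorbance.
2. Keep it sealed to limit evaporation.
3. Subtract a blank lacking pyruvate, because other components also absorb at 245 nm.
4. Divide the initial absorbance change per minute by the slope of matching acetophenone standards, which converts it into concentration per minute.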